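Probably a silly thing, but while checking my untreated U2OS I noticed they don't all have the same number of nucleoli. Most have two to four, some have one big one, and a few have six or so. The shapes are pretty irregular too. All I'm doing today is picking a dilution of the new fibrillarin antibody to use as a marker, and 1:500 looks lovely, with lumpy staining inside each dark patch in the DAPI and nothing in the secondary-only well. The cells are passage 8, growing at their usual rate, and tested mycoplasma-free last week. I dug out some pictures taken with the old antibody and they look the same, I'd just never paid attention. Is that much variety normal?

Yes, that's completely normal for U2OS. Two to four nucleoli, with the occasional single large one or half a dozen smaller ones, is what I'd expect, irregular shapes included. Nucleoli re-form around several rDNA clusters after each mitosis and then tend to fuse, so the number varies from cell to cell in any growing culture.

Your staining sounds right too. Fibrillarin sits in the dense fibrillar component, so it should look lumpy within the DAPI-dark patches. With a blank secondary-only well and the same pattern as the old antibody, I'd go with 1:500 and call it done. Note the lot number, fixation and exposure settings, and save a few of today's fields as your untreated reference, since they'll be handy when you need to judge whether a treatment has really changed the nucleoli.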